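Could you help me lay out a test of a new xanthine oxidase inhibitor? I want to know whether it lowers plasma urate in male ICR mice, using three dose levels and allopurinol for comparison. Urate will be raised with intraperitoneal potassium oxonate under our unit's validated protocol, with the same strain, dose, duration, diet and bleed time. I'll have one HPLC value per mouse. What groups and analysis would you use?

Use the standard design, and take your protocol's effect size as the starting estimate.

Oxonate can disappoint when people convert an injection method to short oral dosing. In ICR mice on standard chow, gavaging it alone at 1.5 g/kg twice daily for one to three days gives no detectable plasma increase four hours later. You are repeating a validated injection method under its own conditions, so that concern doesn't apply, and you have no reason to add inosine.

1. Set up six groups. One receives vehicles only, one receives oxonate plus the test vehicle, one receives oxonate plus allopurinol, and three receive oxonate plus your compound.
2. Decide what fraction of the protocol's usual rise would be worth reversing, and call that concentration difference d. With standard deviation s from the protocol, about 16 × (s/d)² mice per group gives 80% power for one two-sided comparison at the 5% level. Increase this to allow for multiple comparisons and small groups.
3. Randomize the animals, spread treatments across cages and days, and code the tubes so that the analyst is blinded.
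4. Inject exactly as the protocol specifies. Stagger the injections so every mouse is bled at the prescribed interval, and keep feeding uniform.
5. Process all plasma by your established procedure, and make sure the new compound doesn't overlap the urate peak.
6. Compare oxonate with the vehicle-only group first. Responses to oxonate vary from lab to lab, and this routine check confirms the model in your hands. Then confirm that allopurinol lowers urate.
7. Compare each test dose with the oxonate group using Dunnett's procedure, and report differences with confidence intervals.

For an easily read summary, calculate percent reversal as 100 × (oxonate mean − treated mean) / (oxonate mean − vehicle mean). Leave the induction protocol as it is and schedule the six groups.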